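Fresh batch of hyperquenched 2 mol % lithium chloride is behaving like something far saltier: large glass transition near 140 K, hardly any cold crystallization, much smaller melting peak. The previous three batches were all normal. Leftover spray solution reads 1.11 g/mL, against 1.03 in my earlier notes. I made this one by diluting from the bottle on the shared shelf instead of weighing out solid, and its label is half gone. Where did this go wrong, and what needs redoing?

The dilution is almost certainly where it went wrong. If the solute is LiCl, 1.11 g/mL means about 19 wt %, or 9 mol %, which explains the large glass transition and the small amount of ice. The bottle was probably stronger than you assumed, or its units were misread, though with half a label it could also be another salt. The spray solution itself is off, so there's no reason to suspect the quench.

Check your dilution arithmetic, then weigh 1.00 mL of the stock. About 1.18 g suggests 8 M LiCl, and about 1.29 g is near saturation. See whether that strength and your recorded volumes predict the roughly 5 M you ended up with. If they don't, suspect a mixing error or a different solute, and ask the bottle's owner. Flag the bottle either way.

Remake the solution from dry solid, using 4.80 g of anhydrous LiCl per 100 g of water and weighing quickly because it is hygroscopic. Confirm a density of 1.02 to 1.03 g/mL before spraying, and flush the nebulizer and lines well, since salty residue will carry over.

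Only this batch, its measurements and anything else made from that bottle need redoing. Your three earlier batches stand. Keep the odd scans as roughly 9 mol % data only if you can confirm the salt.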